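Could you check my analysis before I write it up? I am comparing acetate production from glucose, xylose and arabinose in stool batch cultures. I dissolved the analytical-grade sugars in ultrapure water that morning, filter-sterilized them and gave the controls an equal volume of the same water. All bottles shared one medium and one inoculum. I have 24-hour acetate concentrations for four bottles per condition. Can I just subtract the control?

Yes, you can. That subtraction goes wrong when a substrate brings its own acids, as food digests can even after dialysis, so that treated bottles start above the control. Your substrates are fresh solutions of pure sugars and add no meaningful acetate. Whatever came from the medium and inoculum is shared and cancels.

Subtract the control's mean 24-hour acetate from the mean for each sugar, and calculate a confidence interval from the replicate bottles. Report each difference as net acetate production relative to the control, and compare the sugars on that basis.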